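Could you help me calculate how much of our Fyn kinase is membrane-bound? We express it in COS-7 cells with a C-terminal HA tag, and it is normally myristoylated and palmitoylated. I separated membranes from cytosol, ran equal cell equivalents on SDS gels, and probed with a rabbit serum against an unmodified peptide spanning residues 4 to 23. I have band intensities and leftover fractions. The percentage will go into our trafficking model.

Most people would divide the membrane band by the sum of both bands. Here that could badly underestimate membrane binding. A serum like yours can nearly miss myristoylated protein, even though it is polyclonal, the sample is denatured, and the immunogen omits Gly2. Since membranes are enriched in modified Fyn, you would lose signal mainly from the pool you want to measure.

The most useful change is to blot your leftover fractions with anti-HA. Calculate membrane HA divided by the sum of membrane and cytosolic HA, and give that to the model. Before using any serum data, do the following.

1. Prepare wild-type Fyn as a modified standard and a Gly2-to-alanine mutant as an unmodified one, both tagged.
2. Confirm myristoylation by tritiated myristate labeling or intact mass. Myristate adds 210 Da, apart from any palmitate, and mass also helps establish whether modification is complete.
3. Probe dilutions of both with serum and anti-HA. Strong HA with weak serum signal points to masking, since the protein evidently loaded and transferred.
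4. Mutate the nearby palmitoylated cysteines, with and without the glycine change. Losing Gly2 usually removes palmitate too, so you need these to separate the effects of each lipid and the substitution.
5. Within the linear range, divide serum signal by HA signal and normalize to the unmodified standard. Call this r for fully myristoylated standard and R for each fraction.

If r is near one, your original intensities are usable. If it is near zero, they describe where unmyristoylated Fyn resides. When r is well below one, (R − r)/(1 − r) estimates each sample's unmodified share, assuming additive signals, which you should verify with known mixtures.

The evidence for such masking is narrow, and your serum may see both forms. The standards will tell you.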